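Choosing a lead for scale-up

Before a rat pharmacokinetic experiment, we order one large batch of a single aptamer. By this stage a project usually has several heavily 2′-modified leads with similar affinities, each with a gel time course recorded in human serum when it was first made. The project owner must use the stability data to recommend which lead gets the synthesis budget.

1. Set aside rankings assembled from different serum lots. Human sera can change a half-life over tenfold, so you could end up funding whichever lead met the gentlest lot.
2. Obtain rat serum and at least three human sera, without heat inactivation. Keep them separate, since mixing conceals differences and rats need not predict people.
3. Rank the sera using pegaptanib's oligonucleotide, matched to the leads in PEG status. It supplies a clinical yardstick, whereas unmodified RNA vanishes almost everywhere. Save the harshest human serum for later projects.
4. Incubate every lead beside this benchmark under identical conditions at 37 °C. Sample at zero and from 5 minutes to 24 hours to catch both fast and slow decay.
5. Fit intact fractions to exp(−kt). Tabulate k(benchmark)/k(lead) for each serum, because this half-life ratio largely removes serum strength.
6. Fund a lead that scores at least 1 in harsh serum, lasts long enough in ordinary sera and still binds. Rerun near ties, as this rule is unvalidated.
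7. Leave circulation time to the rat experiment, because it also depends on renal clearance.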